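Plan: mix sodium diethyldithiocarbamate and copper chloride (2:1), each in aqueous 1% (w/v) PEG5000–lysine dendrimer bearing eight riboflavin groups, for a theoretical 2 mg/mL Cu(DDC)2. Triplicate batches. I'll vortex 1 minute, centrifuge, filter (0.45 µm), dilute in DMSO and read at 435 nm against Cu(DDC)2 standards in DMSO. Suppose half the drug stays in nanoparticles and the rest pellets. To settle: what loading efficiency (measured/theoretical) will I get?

Let's follow everything that reaches the cuvette. Sodium and chloride are invisible at 435 nm, and at 2:1 we should have little free copper or ligand. DMSO releases the drug and removes particle scattering. The filter may retain some drug, but a small loss won't change the picture. That leaves the polymer, which passes through with the nanoparticles and carries riboflavin. Riboflavin is yellow, with an absorption peak near 445 nm, and our standards contain none.

We can roughly size that contribution. PEG5000, the lysine core and eight riboflavins with linkers come to about 9,500 g/mol, so 10 mg/mL is about 1 mM polymer, or 8 mM flavin. At roughly 10,000 per molar per centimetre, that gives an undiluted absorbance equivalent of about 80. Cu(DDC)2 is 360 g/mol, so 2 mg/mL is 5.6 mM. At roughly 13,000 per molar per centimetre, full loading would give 72, and our retained half gives 36.

So we read 36 plus 80 and divide by 72. The carrier alone looks like a fully loaded batch. Dilution shrinks both signals equally, and all three batches will share the error. Even if half the polymer went down with the pellet, we would read about 105%.

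We should therefore expect an apparent loading efficiency of roughly 160%, although the true value is 50%. The exact figure depends on flavin substitution and polymer recovery. To correct it, we take drug-free polymer through the same steps and subtract its absorbance, keeping everything dim because flavins bleach and can photo-oxidise dithiocarbamate. Since that blank is large and may not match the polymer recovered with drug, we should confirm the result by HPLC, separating Cu(DDC)2 from the polymer, or by measuring copper in the filtrate after removing any unbound copper.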